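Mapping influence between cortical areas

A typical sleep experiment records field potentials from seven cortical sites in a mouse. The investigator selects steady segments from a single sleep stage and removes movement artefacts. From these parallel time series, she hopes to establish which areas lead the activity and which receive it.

Two estimates are required. The first, partial directed coherence (PDC), comes from a linear autoregressive fit and is tested against at least 100 phase-shuffled datasets. It serves well for linear stochastic systems. A small minority of nonlinear connections, however, can generate significant but fictitious edges across the entire graph.

The second, partial mutual information on mixed embedding (PMIME), accommodates nonlinearity. For each site, build a predictor set from lagged signals, always admitting the candidate with the highest conditional mutual information about that site's future. Stop when the increment is insignificant. A source's weight is the fraction of the set's information that it alone supplies, and positive weights define edges.

When PDC yields a far denser and substantially different graph, suspect nonlinearity and withhold confidence from all its edges. Before adopting PMIME, consider whether interactions are limited to a rhythm such as spindles, because PMIME may miss band-specific coupling. Interactions that are also nonlinear must be left unresolved.

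Support for this advice is limited and differs among laboratories. Confirm it by counting false and missed edges in synthetic networks matched to the recordings' duration and spectra.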